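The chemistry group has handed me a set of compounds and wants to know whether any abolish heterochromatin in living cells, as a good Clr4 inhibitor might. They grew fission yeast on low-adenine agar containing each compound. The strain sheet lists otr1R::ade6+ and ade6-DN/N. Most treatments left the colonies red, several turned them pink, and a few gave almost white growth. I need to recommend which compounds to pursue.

I should pursue the compounds that make this strain resemble its own clr4∆ derivative, which I expect to be pink. The familiar near-white null belongs to the ade6-m210 background. With ade6-DN/N, cells stay pink even without any H3K9 methylation, so extra whiteness cannot be taken as better Clr4 inhibition. Chaperone and transcription mutations can give near-white colonies, and a compound might affect those processes or simply interfere with pigment formation.

First, I'll verify the allele and plate the parent and matching clr4∆ with solvent alone, beside the treatments, for four days at 30 °C. The evidence is mostly qualitative work on mutants, and labs disagree, so I have to see the null's shade on this agar myself.

Second, I'll shortlist treatments matching that shade. This is where I could most easily lose a real inhibitor. The near-whites go on a separate list in case the chemists want other activities. Those would need reporter RT-qPCR before I even called them desilenced.

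Third, I'll replate the shortlist beside the controls and examine growth on rich medium containing each compound. Marked slowness or temperature sensitivity lowers the priority, because deleting clr4 doesn't cause that. I won't reward vigorous growth without adenine, since chaperone mutants beat clr4∆ in that test.

Fourth, I'll measure tlh or cenH transcripts in treated cells. A strong rise fits general heterochromatin loss. Continued silence would fit something like impaired RNAi, which also gives pink.

Fifth, I'll run H3K9me2 ChIP at native dg and tlh against act1. I want background at both. An RNAi-like effect would leave around a third to a half of the dg signal and spare tlh. The reporter locus would lose the mark either way.

I can't predict how many pinks will pass, and even those will need a direct enzyme assay before we name Clr4 as the target.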